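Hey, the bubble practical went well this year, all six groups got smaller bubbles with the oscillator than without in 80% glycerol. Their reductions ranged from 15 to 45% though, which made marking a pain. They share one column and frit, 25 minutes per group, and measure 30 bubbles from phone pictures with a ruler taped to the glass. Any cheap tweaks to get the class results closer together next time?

I'd suspect small samples and the shared frit. If diameters vary by 30%, measuring 30 per condition gives a standard error of about five percentage points on the reduction. And in viscous liquids, steady bubbles can stay smaller for half an hour or more after oscillation, probably because pulses draw liquid into the pores, so later groups may see smaller reductions.

1. Start with a clean, dry frit and have all six groups take their steady photos before anyone oscillates.
2. Measure 100 bubbles per condition across at least ten photos, taking every sharp bubble inside a marked box. ImageJ work can happen after the session.
3. Fix a phone stand in place and backlight through tracing paper. Calibrate with a ruler in the bubble plane, though a constant scale error cancels in the percentage.
4. Set the frequency yourself with the column isolated, and have students match the mean flow with the oscillator on and off. Allow a fixed wait after switching, long enough for old bubbles to clear the box.
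5. Cover the column and log its temperature, since this mixture's viscosity falls about 5% per degree. Run steady gas before class so the first group doesn't get a freshly flooded frit.

Before changing anything, remeasure the photos from the 15% and 45% groups yourself. If they converge, concentrate on measurement. If not, look at the rig, suspecting carryover if the first group had the largest steady bubbles.

Some scatter will remain, so I'd mark on method and uncertainty, with one shared image set to check their measuring.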